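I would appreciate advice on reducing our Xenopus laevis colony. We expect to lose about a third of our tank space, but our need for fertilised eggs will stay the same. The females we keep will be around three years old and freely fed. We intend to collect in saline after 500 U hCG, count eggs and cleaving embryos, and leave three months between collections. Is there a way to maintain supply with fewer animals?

Yes. Collect twice before each rest. People expect an early repeat to give few eggs, but a rested female lays about her original number again after seven days, so yield per cycle almost doubles.

1. Seek ethical approval, explaining that fewer frogs will each have an extra procedure. Corticosterone peaks higher the second time and is back to normal by the next cycle.

2. Give 500 U on day 0 and again on day 7, then rest the females for three months.

3. Allow for second-week cleavage at about two-thirds of the first week's proportion. Inseminate 1.5 times as many eggs from several females, score early and top up. Treat this as a first attempt, since it may not fully compensate.

4. Before reducing the colony, induce rested females beside the repeats on several occasions. Use the same sperm and compare counts and cleavage clutch by clutch, because the dip might simply reflect sperm or day.

If they match, drop the margin. Otherwise, size the smaller colony from your own ratio.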